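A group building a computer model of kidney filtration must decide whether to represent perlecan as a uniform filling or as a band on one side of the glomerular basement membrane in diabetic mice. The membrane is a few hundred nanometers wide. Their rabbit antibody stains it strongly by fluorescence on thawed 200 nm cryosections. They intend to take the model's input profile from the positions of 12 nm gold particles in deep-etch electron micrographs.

Question 1. What most threatens the model's input?

Answer. A primary followed directly by gold may yield so few particles that a band cannot be told from a uniform filling. Bulky conjugates probably penetrate cross-linked matrix poorly, and neither thin sections nor strong fluorescence rules this out.

Question 2. How should the group obtain a usable profile?

Answer. They should insert a bridge, which may reach buried primaries and multiply accessible binding sites. After blocking with IgG-free BSA, never goat serum, they apply the rabbit primary, unconjugated goat anti-rabbit IgG, and finally gold anti-goat IgG, washing after each. They titrate the bridge against controls lacking the primary or the bridge.

Question 3. What should they check before fitting the model?

Answer. Support for bridging is qualitative and limited to one protein, so they should confirm that it gives more particles per membrane length than two layers do. Because it adds up to about 10–15 nm of displacement, the model can use widely separated bands but should ignore offsets of 10–20 nm.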